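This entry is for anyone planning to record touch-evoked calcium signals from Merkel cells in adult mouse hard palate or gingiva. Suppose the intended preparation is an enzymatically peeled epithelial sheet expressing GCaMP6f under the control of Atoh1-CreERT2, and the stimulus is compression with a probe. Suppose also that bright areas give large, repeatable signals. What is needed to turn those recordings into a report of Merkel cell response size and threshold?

**The signals may not come from Merkel cells.** In these tissues, Atoh1-CreERT2;Rosa26-GCaMP6f predominantly marks other cells. A week or two after one 100 mg/kg tamoxifen dose, keratin 8 (K8), the mature Merkel cell marker, covers only about 10% of the labeled area. Labeled patches without Merkel morphology often respond to compression. Large signals are no reassurance, since non-Merkel epithelial cells give Fura-2 responses two to three times those of Merkel cells.

**Correct the experiment in this order.**

1. Replace the driver with VGLUT3-Cre, keeping Rosa26-GCaMP6f. This is the main fix. Palatal labeling is then almost entirely in K8-positive cells and reaches about 90% of Merkel cells, compared with about a third for the Atoh1 cross.

2. Prepare whole mounts from every region you will record, and stain them for GFP and K8. Add an uninjected littermate whenever you test an inducible driver, to reveal labeling that occurs without tamoxifen.

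3. Calculate purity as the number of GFP-positive, K8-positive cells divided by the total number of GFP-positive cells. Substitute areas if cell borders cannot be seen. Keep separate scores for clustered and scattered gingival cells, and pass a population at about 90%.

4. Limit gingival analysis to clusters. Expect about three in four scattered labeled cells to be K8-negative. Their thresholds resemble those of clustered cells, so the response cannot sort them for you.

5. Draw one outline per cell body, about 9–12 µm across, and steer clear of labeled afferents. Reject cells whose fluorescence never recovers, then measure amplitude and threshold in the rest.

**Avoid unproven shortcuts.** A different Atoh1 allele, another reporter, a smaller dose or a shorter wait cannot be assumed to remove the unwanted label. Redrawing small outlines on Atoh1-CreERT2 movies does not establish cell identity either.

Report a Merkel cell response when the cell itself stains for K8 or its labeled population has passed step 3. Describe the remaining signals as responses of unidentified epithelial cells.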